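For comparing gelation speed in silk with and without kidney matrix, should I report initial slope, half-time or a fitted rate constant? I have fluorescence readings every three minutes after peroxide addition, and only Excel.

Report half-time. It needs no model, copes with a lag, and is less sensitive to the matrix changing the signal's brightness. Initial slope depends on that brightness and is poorly defined by three-minute readings, while a rate constant only helps if the curves really are single exponentials.

For each well, subtract a matched no-peroxide control, then average the last few plateau readings. The halfway value is midway between the starting signal and that plateau. Find the two readings on either side of it and use =FORECAST(halfway, two_times, two_readings), with the cell ranges in that order. Count time from peroxide addition, including the delay before the first read.

HRP with peroxide can dim matrix fluorescence early on, which that control misses, so check your matrix alone with both reagents. If it dips, recalculate with the drop added to the blend's readings from the dip's bottom onward. If that rough check changes your conclusion, call the difference unresolved.

Report the mean and SD across independent preparations, and show the curves and total rise too, because a reaction that stops early can look faster. If there's no plateau, run longer, or compare early slopes and note the brightness and dip caveats. If halfway comes within the first two readings, read more often or lower the HRP in both groups.

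Assuming you're following dityrosine, call the result the crosslinking half-time, and use a tube inversion test to check that gelation follows the same order.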